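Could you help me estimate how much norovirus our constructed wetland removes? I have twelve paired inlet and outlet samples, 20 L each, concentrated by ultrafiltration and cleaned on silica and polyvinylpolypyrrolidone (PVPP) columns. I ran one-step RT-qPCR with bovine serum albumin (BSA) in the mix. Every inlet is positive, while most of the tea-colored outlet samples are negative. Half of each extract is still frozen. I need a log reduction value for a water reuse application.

Remeasure before calculating, because humic substances from the wetland could be imitating removal. They can pass both columns, and BSA alone often leaves RNA assays suppressed.

1. Prepare a mix containing T4 gene 32 protein at 25 ng/µL alongside non-acetylated BSA at 400 ng/µL. The added protein probably aids reverse transcription and may restore several cycles, enough to change your answer by a log or more.
2. Confirm the benefit, as support for it is thin and varies by lab. Spike norovirus RNA into your darkest extracts and clean water, comparing neither protein, each alone and both in triplicate. Choose the mix with the fewest dropouts and least delay.
3. Rerun inlets, outlets and standards in that mix, with a norovirus spike check for every extract. Allowing for native virus, dilute or repurify those running more than about two cycles behind water, and retest.
4. Calculate log10(inlet concentration ÷ outlet concentration) for each passing pair. An uninhibited negative outlet gives a lower bound based on your detection limit. An inhibited negative is inconclusive and cannot support a removal claim.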